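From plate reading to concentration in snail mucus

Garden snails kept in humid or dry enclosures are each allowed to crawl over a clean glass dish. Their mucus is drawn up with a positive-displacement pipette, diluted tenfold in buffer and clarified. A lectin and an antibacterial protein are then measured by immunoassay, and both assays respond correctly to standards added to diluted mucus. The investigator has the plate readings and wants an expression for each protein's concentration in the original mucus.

Begin by writing a term for each stage the protein passes through. Let C be its concentration in the collected mucus, r the fraction passed on by any absorbent, and D the dilution factor. The concentration read from the standard curve is then

M = rC / D, so C = DM / r.

When mucus is taken up in a pad and spun out, r depends on both the protein and the material. Always using the same pad does not make r equal to one, nor does it make r equal for two proteins. One would estimate it from split samples, as the concentration with absorbent divided by the concentration without, and select a material with r consistently near one for each target.

Here the mucus travels from dish to pipette to buffer. No absorbent stage exists, so r drops out for both proteins and there is nothing for such a comparison to measure. With D = 10, the ordinary calculation follows:

C = 10M.

Apply it to both assays of each preparation, and compare the enclosures using those values.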